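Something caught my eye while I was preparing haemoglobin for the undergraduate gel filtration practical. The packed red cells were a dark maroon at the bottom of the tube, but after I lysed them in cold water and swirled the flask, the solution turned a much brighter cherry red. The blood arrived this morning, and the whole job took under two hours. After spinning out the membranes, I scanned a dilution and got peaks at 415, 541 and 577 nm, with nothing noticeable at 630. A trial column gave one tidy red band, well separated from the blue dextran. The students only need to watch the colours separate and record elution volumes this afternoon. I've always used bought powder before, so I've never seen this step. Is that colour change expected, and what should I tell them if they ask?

Yes, that's expected. Packed cells look dark because they are so concentrated and usually partly deoxygenated. Lysis dilutes the haemoglobin, and swirling in air loads it with oxygen. Your peaks at 415, 541 and 577 nm are those of oxyhaemoglobin, and nothing at 630 means no appreciable methaemoglobin. Bought powder is usually largely methaemoglobin, which is why it looks browner.

You could tell the students, "Haemoglobin changes colour when oxygen binds to its iron. This sample picked up oxygen from the air, so it's bright red for the same reason that arterial blood is brighter than venous blood."

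Keep it on ice until this afternoon and run the practical as planned.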